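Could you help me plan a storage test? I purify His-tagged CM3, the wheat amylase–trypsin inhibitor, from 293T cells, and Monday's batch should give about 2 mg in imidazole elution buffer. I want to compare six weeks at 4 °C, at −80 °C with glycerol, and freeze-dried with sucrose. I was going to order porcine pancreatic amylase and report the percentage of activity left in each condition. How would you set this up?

Order α-glucosidase for this job. Recombinant CM3 from human cells can inhibit neither α-amylase nor trypsin even when fresh, a problem shared by Pichia-made 0.19, CM1 and CM3. Amylase could therefore leave you with no starting activity to compare against. Human-cell CM3 does inhibit α-glucosidase, although the evidence is limited, so validate these starting conditions before storing anything.

1. Exchange the CM3 into phosphate buffer. Imidazole, Tris, glycerol and sucrose can interfere with glucosidases, so remove them before each assay or match them in the controls. Measure protein concentration after any exchange.
2. Prepare yeast α-glucosidase at about 0.1 U/mL in 100 mM phosphate, pH 6.8, adjusting it until rates are linear.
3. Mix 50 µL of enzyme with 50 µL of each CM3 dilution and hold at 37 °C for 10–15 minutes.
4. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes. Keep substrate near or below its Km, because excess can hide competitive inhibition.
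5. Subtract no-enzyme slopes, then calculate I = 1 − (rate with CM3 / rate with matched buffer).
6. On Monday, confirm that fresh CM3 inhibits dose-dependently, that acarbose inhibits and that a mock purification does not. This sets your baseline and dose range. If CM3 has no effect, try α-glucosidase from another source before calling it damaged.
7. At six weeks, repeat the curves and report 100 × IC50(fresh) / IC50(stored). If inhibition never reaches 50%, report 100 × I(stored) / I(fresh) at one dose where the response is roughly proportional to concentration.

These percentages describe enzyme inhibition only and do not measure IgE binding or innate immune activity. If you also need to know about folding, check it separately by circular dichroism.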